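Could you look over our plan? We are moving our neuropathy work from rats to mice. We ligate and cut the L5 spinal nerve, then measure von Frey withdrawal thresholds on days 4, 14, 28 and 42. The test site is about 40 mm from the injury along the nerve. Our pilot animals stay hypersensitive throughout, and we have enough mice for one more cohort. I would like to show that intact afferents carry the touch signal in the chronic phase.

Use that cohort to find out whether L5 stays disconnected. In rats it can grow around the ligature and reach the paw within three to four weeks, and thresholds cannot tell regenerated fibers from intact ones.

Dividing your 40 mm by 4 mm/day, an upper growth rate in rats, gives an earliest arrival near day 10. This is only a guide for mice, but it puts every session except day 4 in doubt.

1. Inject DiI into the paw just after transection in a subset. Look for labeled L5 ganglion neurons at each test age, as these indicate reconnection.
2. Inspect beneath each knot with a dissecting microscope, watching for an almost transparent bridge.
3. In terminal experiments, record from centrally cut filaments across most of the L5 dorsal root while stimulating the sciatic nerve and probing your test site.

Keep behavioral testing at one spot in spared territory, bearing in mind that dermatomes overlap. Unless you exclude reconnection, report that either population may carry the late signal. Finding regrowth would not prove that it drives withdrawal.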